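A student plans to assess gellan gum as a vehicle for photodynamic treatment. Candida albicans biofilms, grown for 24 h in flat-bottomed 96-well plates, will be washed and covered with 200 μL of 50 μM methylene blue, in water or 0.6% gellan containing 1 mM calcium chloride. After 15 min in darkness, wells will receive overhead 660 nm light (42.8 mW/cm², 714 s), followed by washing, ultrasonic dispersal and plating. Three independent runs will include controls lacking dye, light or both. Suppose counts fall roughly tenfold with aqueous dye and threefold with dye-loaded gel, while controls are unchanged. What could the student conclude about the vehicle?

The first thing I would check is how much light reaches the biofilm. A 200 μL fill is about 6 mm deep, and 50 μM methylene blue over that path has an absorbance of roughly 2 near 660 nm. The bottom may therefore initially receive only a percent or a few of the incident light. However, the aqueous wells have the same dye concentration and depth, and still give tenfold killing. To explain the difference, the gel would need to add substantial attenuation of its own, and 0.6% gellan with so little calcium should be fairly clear. Shielding probably limits both treatments without making the comparison unfair.

Residual gel could also trap cells or pull biofilm away during washing. To mimic a threefold kill, it would have to remove about two thirds of the recoverable cells. That would show in the gel controls lacking dye or light, and those are unchanged.

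The student can conclude that gellan supports photodynamic killing, but less effectively than water under these conditions: about 67% killing (0.5 log) versus 90% (1 log), after 15 minutes of contact and about 30.6 J/cm² of incident light. Slower delivery of the cationic dye from an anionic, unstirred gel is a plausible explanation, although these counts do not establish the mechanism. They also leave open whether longer contact would close the gap, or whether better retention on tissue would make the gel worthwhile.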